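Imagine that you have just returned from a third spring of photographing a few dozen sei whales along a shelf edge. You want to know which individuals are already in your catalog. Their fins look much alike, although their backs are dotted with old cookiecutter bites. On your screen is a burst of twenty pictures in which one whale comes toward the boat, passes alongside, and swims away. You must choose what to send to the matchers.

You probably reached for the middle picture, with the fin square to the camera. That habit comes from matching outlines, which distort when turned. But think about finding a dent in a car door. You move your head and look along the panel. An old bite is also a dent, and it may emerge as the whale angles away, probably because shading reveals the hollow. Send only the middle picture and a familiar whale may receive a new number.

So keep whatever shows readable features, at any heading or range, with or without the fin. Send the best approaching, passing, and departing view of each patch of body. Judge those pictures by focus and contrast. Then record angle and fin visibility separately, for people comparing fins. If you merge all four into one grade, a perfectly sharp scar picture fails on angle alone.

This advice rests on limited observation, and I cannot give you an ideal angle. Step through several bursts yourself, watching scars you know, and note where each appears and disappears.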